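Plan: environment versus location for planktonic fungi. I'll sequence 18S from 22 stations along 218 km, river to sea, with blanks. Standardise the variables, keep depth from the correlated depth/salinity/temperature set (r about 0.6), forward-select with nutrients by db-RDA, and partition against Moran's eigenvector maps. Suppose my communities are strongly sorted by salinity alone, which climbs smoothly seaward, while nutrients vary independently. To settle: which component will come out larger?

Let's draw the true cause first: position along the estuary sets salinity, and salinity sets the community. Now we'll mark what the model receives. The environmental table holds depth and nutrients, because we dropped salinity. The spatial table holds Moran's eigenvectors, whose broadest patterns are very good at reproducing a smooth river-to-sea gradient.

Can depth stand in for salinity? It could if their correlation were close to one, but at 0.6 they share only about 36% of their variance. Nutrients vary independently, so they recover essentially none of the rest, and forward selection cannot choose a variable we have already removed.

Let's call the salinity-driven community variation 100 units and assume a roughly linear response. Depth captures about 36, while the eigenvectors might capture 90 or more. Most of what depth captures is itself spatially structured, so it falls in the shared fraction. That leaves us with roughly 55 to 65 units of pure space, 30 to 35 shared, and very little pure environment. These figures are rough, and 22 stations will make them noisy, but the gap is large.

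Would restoring salinity fix it? We would move most of that pure spatial fraction into the shared fraction. Pure environment would still be small, because a smooth salinity gradient and position along the estuary carry nearly the same information.

So we should expect location to come out larger, even though the sorting is entirely environmental, and reading that as dispersal limitation would be wrong. We should keep salinity, since correlations of 0.6 hardly require dropping it, and report the large shared fraction as spatially structured environmental variation that this design cannot separate from location. To separate them, we'd need samples where salinity and position come apart, such as the same stations at different tides or river discharges.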